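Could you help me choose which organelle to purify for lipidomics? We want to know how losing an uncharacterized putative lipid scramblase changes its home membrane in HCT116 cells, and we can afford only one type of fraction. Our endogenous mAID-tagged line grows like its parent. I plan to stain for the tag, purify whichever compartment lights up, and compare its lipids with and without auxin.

Your choice of fraction rests entirely on the degron fusion. One putative Toxoplasma transporter appears misplaced with such a tag despite normal growth. The cause and relevance to human cells are unsettled, so check before purifying.

Image a small-epitope knock-in beside your untreated line at matched cell-cycle stages, with organelle markers and a long exposure. If they differ, provisionally purify the small tag's compartment. Once degron-free rescue and an independent knockdown validate the depletion phenotype, run lipidomics on that fraction from parental and degron cells, each with and without auxin.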